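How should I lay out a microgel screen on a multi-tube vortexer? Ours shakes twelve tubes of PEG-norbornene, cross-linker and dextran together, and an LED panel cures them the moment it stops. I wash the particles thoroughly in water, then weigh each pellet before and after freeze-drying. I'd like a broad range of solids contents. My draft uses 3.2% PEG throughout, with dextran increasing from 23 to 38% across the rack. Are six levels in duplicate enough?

Vary the overall PEG concentration across the rack. Try 2.2, 3.2, 4.2 and 5.3 wt% in duplicate, with enough dextran to keep each comfortably biphasic and mostly dextran-rich phase. Spend the remaining four tubes on duplicates of 3.2% PEG on two well-separated tie-lines.

Your draft changes how concentrated the PEG-rich phase would become at equilibrium. Hard shaking seems to partly merge the phase compositions, though, and your LEDs fire before they recover. Solids content then follows total PEG, so all twelve pellets could come out much alike, although their stiffness might differ. Weighing by freeze-drying doesn't alter this, provided the dextran and salts are washed out and drying is complete.

Spin every pellet identically, plot dry mass over wet mass against overall PEG, and interpolate from a straight line that isn't forced through zero. Expect less than a doubling across the rack. Keep illuminating everything together, as tubes left waiting a long time can give more concentrated pellets.

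This behavior hasn't been widely tested, hence those four extra tubes. If they sort by tie-line, your shaker may leave the mixture closer to equilibrium.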